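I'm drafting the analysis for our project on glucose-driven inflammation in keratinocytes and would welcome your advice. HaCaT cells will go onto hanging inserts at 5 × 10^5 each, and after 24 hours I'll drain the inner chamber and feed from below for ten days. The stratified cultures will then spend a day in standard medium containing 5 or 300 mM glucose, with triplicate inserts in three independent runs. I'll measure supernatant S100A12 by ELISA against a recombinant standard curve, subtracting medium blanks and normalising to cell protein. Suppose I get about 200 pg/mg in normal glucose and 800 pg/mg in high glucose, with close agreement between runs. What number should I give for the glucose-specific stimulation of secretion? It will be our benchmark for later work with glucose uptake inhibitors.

The ELISA responds to S100A12 in the medium, however it got there. S100A12 is a cytosolic protein without a signal peptide, so it can appear through regulated release or through leakage from damaged cells. Medium blanks and a recombinant curve cannot distinguish these routes.

The main concern is what else changes between 5 and 300 mM glucose. The addition contributes roughly 295 mOsm/kg to medium that starts near 300, approximately doubling its osmolality. Keratinocytes fed from below will shrink, activate stress pathways such as p38 and probably suffer appreciable injury over a day. Stratification offers little protection, because the medium reaches the living basal cells directly. An extra 25 mM, as in a conventional 30 mM treatment, would raise osmolality by less than a tenth, but the stress here is easily large enough to explain the whole response.

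Normalisation could add to the effect, since dying or detached cells release their contents while reducing the protein denominator. Protein loss alone would need to reach 75% to give a fourfold rise, so it is more likely a contributor than the full explanation. If glucose had no specific action at all, osmotic stress and leakage could still give 200 versus 800 pg/mg, with close agreement between runs.

No glucose-specific number can therefore be given. The result would be a fourfold increase, or 600 pg/mg, in extracellular S100A12 under severely hyperosmotic glucose treatment, probably largely osmotic in origin. It would be a misleading benchmark, because uptake inhibitors would leave the osmotic load in place. Add a control containing 5 mM glucose plus 295 mM mannitol, confirm matched osmolality, and measure LDH release and cell protein. Preferably, also compare 25 to 30 mM glucose with its own mannitol control. The excess over the matched control, in viable cultures, is the benchmark to use.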